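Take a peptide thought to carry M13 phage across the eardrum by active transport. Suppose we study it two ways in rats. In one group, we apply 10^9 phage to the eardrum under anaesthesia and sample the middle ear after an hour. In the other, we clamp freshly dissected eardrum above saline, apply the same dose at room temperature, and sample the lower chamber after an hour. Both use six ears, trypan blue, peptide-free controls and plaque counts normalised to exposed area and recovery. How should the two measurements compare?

We first ask whether excision and cooling would disable transport within an hour. The rat eardrum is thin enough to obtain oxygen by diffusion, and freshly dissected cells should have adequate reserves for that long. Cooling slows active transport, but room temperature does not usually stop it, and an anaesthetised rat's eardrum under a cool droplet is probably below core temperature already. We might lose roughly two- or threefold, which is comparable to the usual scatter in plaque recovery between ears. We therefore expect normalised counts of the same order of magnitude, perhaps somewhat lower in the chamber, with peptide-bearing phage well above controls in both preparations.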